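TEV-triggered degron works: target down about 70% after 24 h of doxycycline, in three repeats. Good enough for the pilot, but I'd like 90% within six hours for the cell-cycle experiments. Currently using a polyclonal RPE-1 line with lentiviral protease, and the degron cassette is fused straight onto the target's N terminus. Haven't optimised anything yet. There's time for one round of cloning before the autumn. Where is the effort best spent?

I'd spend the cloning round on replacing the trigger with a direct small-molecule degron, with dTAG as my first choice. With doxycycline, much of your six hours goes on making the protease before it can cut anything. Optimisation may well get you to 90% at 24 hours, but six is a stretch.

Swap the cassette for FKBP12 F36V at the same N-terminal position, since you already have a fusion there. Try dTAG-13 and dTAGV-1 at 50 to 500 nM, sampling at 1, 2, 4 and 6 hours. Many targets are largely gone within a few hours, though it varies, so build a C-terminal version in parallel if that end is free. AID2 with 1 µM 5-Ph-IAA is the better option if you need recovery after washout, but it also requires OsTIR1 F74G. Either way, tag both alleles or remove the endogenous protein, and check that the untreated line cycles normally.

Before ordering anything, spend a week finding out what limits the current line. Run a doxycycline time course, blotting for protease and for cleaved and uncleaved target, and stain single cells at 24 hours. In a polyclonal line, 70% could easily mean near-complete loss in most cells and none in the rest, which sorting or picking clones would fix without cloning. If the responders already approach 90% at six hours, keep the system.

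If you need to stay with TEV, let that blot choose the construct. Late protease calls for a constitutively expressed, rapamycin-activated split TEV, although it can leak and rapamycin itself affects the cell cycle. Persistent uncleaved target despite plenty of protease calls for flexible spacing around the site, preserving the residue exposed by cleavage. A site close to a folded domain can cut slowly in cells, and having a degron residue in place of the usual glycine may slow it further. Try a charged spacer of about ten residues between that residue and the target, and check that the cut product is still degraded, since the spacer may stabilise it. Cleaved target that lingers needs a stronger N-degron, with accessible lysines on an unstructured stretch. Recheck cleavage if you change the exposed residue, even to one tolerated in vitro.

Pick a dozen or so clones and test depletion under your actual synchronisation conditions. Check your selection marker first, too, because hTERT RPE-1 cells are commonly already resistant to hygromycin and puromycin.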